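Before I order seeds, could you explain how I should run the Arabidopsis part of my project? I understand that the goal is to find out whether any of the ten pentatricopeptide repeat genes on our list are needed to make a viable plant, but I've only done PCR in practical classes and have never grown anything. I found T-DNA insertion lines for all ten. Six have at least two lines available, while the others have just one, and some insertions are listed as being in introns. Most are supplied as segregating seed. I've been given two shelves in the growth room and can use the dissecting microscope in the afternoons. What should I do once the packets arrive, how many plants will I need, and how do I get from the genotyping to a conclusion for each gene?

You'll be testing whether each gene can give plants with both copies disrupted (homozygotes). Order Col-0 or the matching wild type and two lines per gene where possible, favouring coding exons because intron insertions can be spliced out.

Sow about 24 seeds per line on damp compost, chill at 4 °C for three days, then grow at 22 °C with 16 hours of light, covered for the first week. Sixteen lines means nearly 400 plants, so stagger batches. At two to three weeks, run two PCRs per plant: one across the insertion site, and one with a gene primer and that collection's T-DNA border primer. SIGnAL's T-DNA Primer Design tool suggests these. Wild types give only the first band, homozygotes only the second, and heterozygotes both.

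Healthy homozygotes mean the gene is dispensable, provided RT-PCR shows the intact transcript is gone. Finding none is only a lead. Let heterozygotes self-pollinate and open five to ten nearly full-grown green pods each under the microscope. About a quarter white or shrivelled seeds suggests embryo lethality. Genotype about 100 offspring, including sickly seedlings: two heterozygotes per wild type supports homozygous lethality, while 1:1 suggests defective pollen or ovules, testable by reciprocal crosses.

Call a gene essential only when two independent alleles agree or a wild-type copy rescues it. Otherwise, report it as a candidate.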